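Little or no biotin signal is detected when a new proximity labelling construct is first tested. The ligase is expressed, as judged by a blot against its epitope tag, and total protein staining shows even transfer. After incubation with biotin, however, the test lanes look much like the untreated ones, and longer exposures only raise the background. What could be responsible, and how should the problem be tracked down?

The likeliest cause is too little labelling for the ligase being used, followed by a detection problem or a fusion that is expressed but inactive. The quickest way to separate these is to look for endogenous biotinylated proteins, which run at about 75 and 130 kDa in mammalian cells and should appear in every lane. If they are clear, detection works and the fault lies in labelling. If they are missing, fix the blot first.

- The labelling may be too short or too mild. TurboID usually needs 10 to 60 min, AirID several hours to overnight, and BioID 16 to 24 h. Run a time course with fresh biotin at 50 µM, adding a 500 µM condition. BioID works poorly well below 37 °C, and intact tissues may need more biotin or infiltration.
- Detection may be too weak. Block in 3% BSA because milk contains biotin, use fresh streptavidin-HRP without azide, and load 20 to 30 µg. A biotinylated protein standard checks the reagents directly.
- The fusion may be inactive or misplaced. A tag blot doesn't demonstrate folding, so confirm that the band is full length, sequence the ligase and check localisation by immunofluorescence. Wild-type BirA will not label promiscuously, and activity can be poor in acidic or secretory compartments.
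- Labelled proteins may be lost in the pellet. This is common with chromatin and cytoskeletal baits, and is easily checked by lysing a sample directly in SDS buffer.

For the next experiment, compare untransfected cells, the fusion and the free ligase, each with and without biotin, at a short and a long time point. An active fusion usually labels itself, so look first for a band at its own size. Free BioID and TurboID do too, but free AirID may show no such band even when active, so judge it by labelling of other proteins.

If only the free ligase works, move the ligase to the other terminus or add a flexible linker of 10 to 15 residues. If neither works despite good detection and fresh biotin, switch to a validated TurboID construct.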